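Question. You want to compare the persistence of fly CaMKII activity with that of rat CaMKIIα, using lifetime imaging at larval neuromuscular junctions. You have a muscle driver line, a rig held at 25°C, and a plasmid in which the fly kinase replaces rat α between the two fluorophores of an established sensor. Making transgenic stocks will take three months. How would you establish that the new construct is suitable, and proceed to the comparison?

Model answer. A labelling scheme is being moved to a new carrier, whose behaviour will be known only through the labelled version. Attachments bring their own bulk and surface chemistry, and can break contacts or create them. For instance, a short peptide coupled to an antibody can make it bind cells that lack the antibody's target.

With this kinase, lost contacts are the greater concern. Its subunits sustain activity by phosphorylating their neighbours, so fluorophores that hinder assembly should make the fly enzyme seem less persistent than it is. That needs testing rather than assuming, but a design that spares mammalian α appears to disrupt even its close relative β in lysate.

Therefore establish oligomeric state before making stocks. Express each sensor, and a singly tagged version of each kinase, separately in HEK293 cells for two days. Compare cleared lysates by fluorescence-detection size-exclusion chromatography, with a denaturing gel to exclude cleavage. A sound sensor should elute near its reference, and removing its autophosphorylation site should speed its decay. If smaller species abound, revise linkers or tag positions and retest. Compare amplitude and decay in larvae using constructs that pass.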